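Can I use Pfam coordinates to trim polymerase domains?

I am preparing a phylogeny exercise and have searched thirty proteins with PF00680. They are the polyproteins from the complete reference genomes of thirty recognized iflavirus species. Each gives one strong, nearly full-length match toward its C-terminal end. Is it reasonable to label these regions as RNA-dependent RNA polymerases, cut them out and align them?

Best answer: Yes, go ahead. A PF00680 match needs extra scrutiny when the protein comes from a cellular genome or an unknown source, because the profile's source alignment has included reverse transcriptase relatives and it can recognize those too. Your proteins come from established iflaviruses, which are RNA viruses that encode no reverse transcriptase. Their origin is already known, and you are only locating a domain, so competing profiles would add nothing. Extract the regions using the envelope coordinates, align them, check that the conserved polymerase motifs line up, and build your tree.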